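Why can a confirmed result still be wrong? In fruit flies, silencing a gene and cutting it in body cells can both yield sickly adults, although flies inheriting no working copy are healthy. Both methods are judged by sickness, which unrelated side effects possibly produce.

Likewise, two antibody-based maps of a protein's binding to DNA can omit the same occupied sites, possibly because machinery at gene starts obstructs both. Confirmation is weak when the tests have a weakness in common.

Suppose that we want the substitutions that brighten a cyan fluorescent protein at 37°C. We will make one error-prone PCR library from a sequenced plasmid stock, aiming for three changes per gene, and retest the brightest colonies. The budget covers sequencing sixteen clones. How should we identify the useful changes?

Every clone will descend from one pool, and descendants can agree through inheritance alone. Each winner resembles another binding map, repeating whatever bias the pool contains. Ranking changes by recurrence would therefore flatter those common from the outset.

A minor template variant can take over a library before screening, possibly at a bottleneck, so even a change found in every otherwise different winner may be neutral. The stock's sequence cannot supply starting frequencies. Save some unscreened library, and sequence four random clones beside twelve winners. Mark changes present in both sets as probable background, and prioritize the remainder, especially those clustering in one region. Then introduce the candidates and the shared change singly into a purified, verified parent, and compare brightness in fresh cells.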